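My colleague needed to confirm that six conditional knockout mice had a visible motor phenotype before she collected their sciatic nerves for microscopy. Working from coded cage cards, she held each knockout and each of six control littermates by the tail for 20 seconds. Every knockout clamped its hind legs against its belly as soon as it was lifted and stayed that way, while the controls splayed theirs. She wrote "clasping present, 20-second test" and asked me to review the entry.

Accept the entry and go ahead with the nerve collection. A brief lift becomes unreliable when a possibly affected mouse stays splayed, since subtle impairment may take minutes to appear. That situation calls for filming six continuous minutes and comparing leg angles at 1–2 and 4–5 minutes. Here, every knockout clasped on being lifted, so the phenotype is already detected and prolonged hanging would be needless stress. Her note properly includes the duration, and the microscopy will help show whether nerve damage accompanies the posture.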